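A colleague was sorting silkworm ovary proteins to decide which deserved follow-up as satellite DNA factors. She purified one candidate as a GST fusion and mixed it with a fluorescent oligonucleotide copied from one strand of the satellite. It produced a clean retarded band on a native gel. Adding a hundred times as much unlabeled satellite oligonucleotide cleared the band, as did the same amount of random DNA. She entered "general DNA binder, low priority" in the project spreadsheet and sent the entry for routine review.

Comparing self and random competitors at one large excess is customary, but it can discard a highly selective protein. When protein is limiting and probe is saturating, the surviving fraction of the band is roughly 1/(1 + x/r). Here x is fold excess, and r is the competitor's dissociation constant (Kd) over the probe's. At her dose, DNA that binds tenfold more weakly leaves only 9%, which is easily overlooked. Moreover, no titration against random DNA could reveal a preference for the strand she left out.

The candidate should be reassessed as follows.

1. Obtain each satellite strand separately, the annealed duplex, and scrambles matched for length and composition. This matters most, because the best target can only be found if it is offered.
2. Include variants with increasing repeat number at fixed total length, and find where binding plateaus. A lone copy can give a false negative.
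3. Measure each directly by surface plasmon resonance, capturing about 60 response units of each biotinylated DNA. Inject a blank and 50, 100, 200, 400 and 800 nM protein, allowing three minutes for association and ten for dissociation. Move the range as needed to bracket each Kd.
4. Fit equilibrium responses against protein concentration P using R = Rmax × P/(Kd + P), or take koff/kon if simple kinetics fit. Compare ratios of apparent Kd values, since repeats provide several sites. Where binding is too weak to fit, give a lower bound on Kd.
5. Verify that GST alone does not bind and that a binding-site mutant, if available, binds less. Should sensor and gel disagree, rerun the gel with the tightest binder, subsaturating protein and graded competitor, since buffer or immobilization might contribute.

How often such gels conceal selectivity is unknown, and similar affinities would support her description for these sequences. For now, the entry should read, "It binds DNA, including unrelated DNA in excess, and its preference is undetermined."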